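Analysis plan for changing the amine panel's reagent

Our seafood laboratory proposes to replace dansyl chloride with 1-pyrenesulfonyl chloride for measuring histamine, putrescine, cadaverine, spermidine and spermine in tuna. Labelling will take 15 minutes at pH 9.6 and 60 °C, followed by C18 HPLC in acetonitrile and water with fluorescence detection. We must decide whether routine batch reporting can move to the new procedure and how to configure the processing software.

The natural first move is to keep one integration window per amine and update the retention times. That suits four of our amines, but histamine fully labelled with the new reagent gives three well-spaced peaks of identical, doubly labelled mass.

We will therefore inject each amine separately, with histamine at two levels against a reagent blank, and confirm its peaks at m/z 640–641. The last elutes just after cadaverine, where our resolution target will be at least 1.5. The software will total the three areas in standards and samples. Tuna will be quantified by standard addition, since fish matrix alters slopes even with 1,7-diaminoheptane as internal standard.

Is totalling certain to give the right answer? No. It calibrates linearly, but a benefit over single-peak integration has yet to be demonstrated, and bias is possible if the peaks differ in response and their shares move. We will transfer reporting, using the total, only once linearity, repeatability and recovery are acceptable and the shares are similar in standards and spiked tuna.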